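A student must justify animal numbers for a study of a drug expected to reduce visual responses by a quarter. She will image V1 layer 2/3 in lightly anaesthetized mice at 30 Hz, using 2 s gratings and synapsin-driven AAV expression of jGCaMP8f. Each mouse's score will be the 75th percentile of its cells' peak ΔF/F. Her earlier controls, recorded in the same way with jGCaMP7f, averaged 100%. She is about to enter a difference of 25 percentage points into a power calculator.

What control score should she expect?

She should expect about 40%, using 0.4 times jGCaMP7f. The factors for jGCaMP8m and jGCaMP8s are about 0.85 and 1.9.

Why doesn't better single-spike sensitivity raise it?

Imaging at 30 Hz misses jGCaMP8f's brief peaks, and spike trains probably produce less build-up. Conversions must come from a matching stimulus and frame rate.

What belongs in the calculator?

She should enter about 10 points, with a between-mouse standard deviation measured in jGCaMP8f controls. At that same deviation, entering 25 would suggest roughly sixfold too few mice.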